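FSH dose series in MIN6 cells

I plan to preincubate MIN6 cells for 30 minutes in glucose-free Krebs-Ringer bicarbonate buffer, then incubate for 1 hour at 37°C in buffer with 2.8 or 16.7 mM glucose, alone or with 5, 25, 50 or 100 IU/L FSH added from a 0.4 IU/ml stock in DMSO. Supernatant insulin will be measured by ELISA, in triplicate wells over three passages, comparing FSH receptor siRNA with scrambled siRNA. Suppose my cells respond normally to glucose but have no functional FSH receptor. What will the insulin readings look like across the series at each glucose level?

Without a functional receptor, FSH itself should do nothing, so you might expect two flat lines, low at 2.8 mM glucose and several times higher at 16.7 mM. That requires the cells to stay equally healthy across the series. An hour with these amounts of hormone would not harm them, but the solvent will.

The stock is 0.4 IU/ml, which is only 400 IU/L. Reaching 5, 25, 50 and 100 IU/L therefore gives 1.25%, 6.25%, 12.5% and 25% DMSO, while the glucose-only wells receive none. Cell assays usually keep DMSO at about 0.1 to 0.5%. The lowest dose may modestly alter secretion, and 6.25% is likely to disturb it substantially. At 12.5% and especially 25%, an hour at 37°C will cause severe osmotic stress and membrane damage. MIN6 cells store far more insulin than they secrete in an hour, so leakage from even a modest fraction can rival or exceed the normal glucose response.

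The exact curve is hard to predict because DMSO can suppress regulated secretion while also releasing stored insulin. Both siRNA groups receive the same solvent, so they should change together. To test FSH properly, prepare a concentrated stock in aqueous buffer with carrier albumin, match the vehicle in every well, and check LDH release.

As planned, the readings will not be flat. Wells without FSH will show normal glucose stimulation, and those at 5 IU/L should be fairly close to that. At 2.8 mM glucose, insulin will probably rise at the higher doses as cells leak. At 16.7 mM, it may dip at intermediate doses before leakage takes over, with the two glucose curves converging at the top. Receptor and scrambled siRNA will give essentially the same pattern, an apparent FSH dose response caused by DMSO.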